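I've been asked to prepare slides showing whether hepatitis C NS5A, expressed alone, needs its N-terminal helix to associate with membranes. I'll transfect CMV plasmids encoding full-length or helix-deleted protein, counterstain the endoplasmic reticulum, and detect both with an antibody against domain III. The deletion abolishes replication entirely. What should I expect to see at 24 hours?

Losing the epitope isn't a risk, because the antibody binds the other end. I am, though, examining a component outside the process it normally serves, where its behaviour needn't be the same. That causes trouble when plasmid images stand in for a partly impaired NS5A mutant's behaviour during replication. Labs' results vary, so such a mutant needs checking in replicons beside equally weakened, unrelated ones.

But this deletion leaves no replicating state to predict and no residual level to match. An expression system is required, and my question concerns the expressed protein anyway.

The helix is NS5A's known membrane anchor, so I expect full-length protein to follow the reticulum and the deleted form to lose that pattern. I'll transfect the two side by side, image them with the same settings, and describe the slides as localization under CMV-driven expression.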